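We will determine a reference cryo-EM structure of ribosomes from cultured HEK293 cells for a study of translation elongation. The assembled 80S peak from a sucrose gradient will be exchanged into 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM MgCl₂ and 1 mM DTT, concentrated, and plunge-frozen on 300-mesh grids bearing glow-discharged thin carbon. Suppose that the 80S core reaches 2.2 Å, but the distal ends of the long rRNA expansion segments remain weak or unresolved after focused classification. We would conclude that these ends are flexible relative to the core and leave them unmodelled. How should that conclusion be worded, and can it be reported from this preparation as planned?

Weak peripheral density beside a 2.2 Å core needs an explanation other than generally poor data. The long human expansion segments extend far from the ribosomal surface with few stabilising contacts, so small bends near their bases produce large displacements at their tips. Focused classification can readily fail on such continuous motion, particularly with so little mass inside the mask. Its failure is consistent with the proposed reading.

The ends might instead be missing, since exposed RNA is vulnerable to nucleases. However, a nick generally leaves a base-paired arm attached, the protocol includes no nuclease treatment, and nothing described suggests wholesale degradation. Intact segments would be expected to fade in the same way, and an integrity assay would not change the decision to omit their coordinates.

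The buffer is also unremarkable. Potassium at 100 mM with 5 mM magnesium should preserve folded rRNA and subunit association. Raising magnesium or crosslinking to immobilise the tips could impose a conformation of doubtful relevance. Contact with the carbon could perturb protruding RNA, but the claim concerns position relative to the core in this specimen, and makes no statement about the range or rate of motion in cells.

Finally, an 80S peak can contain many idle ribosomes and a mixture of functional states. That would matter for assigning the map to a particular elongation intermediate. It does not undermine this limited description of peripheral RNA, and building coordinates into uninterpretable density would make the reference less reliable.

Report the conclusion from this preparation as planned; I have high confidence in it. Suitable wording is: “The distal portions of the long rRNA expansion segments remained weak or unresolved after focused classification, consistent with flexibility relative to the 80S core, and were not modelled.”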